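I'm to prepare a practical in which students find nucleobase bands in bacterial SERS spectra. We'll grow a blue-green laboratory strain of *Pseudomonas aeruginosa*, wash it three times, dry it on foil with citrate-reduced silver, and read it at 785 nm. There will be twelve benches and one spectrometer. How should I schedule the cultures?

The cleaning comes before a step that kills cells. Rinsing reaches only what is outside them, so anything that escapes afterwards stays in the sample, including products still awaiting export.

Here the damaging step is drying, and the product is pyocyanin. If I choose a harvest for convenience, students may hunt for adenine in what is mostly a pigment spectrum.

Drying probably frees pyocyanin from washed cells, and broth colour won't tell me when. In one laboratory strain it dominates at 6 hours, yet is insignificant at 3 hours and in blue-green cultures at 24. That evidence is thin, so I'll rehearse with ours. I'll start at OD 0.15, harvest at all three times, adjust to OD 0.3, and compare with pyocyanin and nucleobase standards. The class gets whichever harvest shows the 663 and 735 cm⁻¹ bands reliably on three separate days.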